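Read quickly, two positive identity markers suggest that stem-cell-derived pancreatic progenitors are ready to make insulin-producing cells. Yet well-marked batches can yield very few, possibly because they have been patterned partly towards intestine. Protocol changes must therefore be judged on final yield.

In Hydra, gadolinium increases the cups that engulf fluid without detectably increasing dye-filled vesicles. The cups may stall or the dye may be hidden, and the question remains open. In both systems, improving a preliminary sign need not improve the product.

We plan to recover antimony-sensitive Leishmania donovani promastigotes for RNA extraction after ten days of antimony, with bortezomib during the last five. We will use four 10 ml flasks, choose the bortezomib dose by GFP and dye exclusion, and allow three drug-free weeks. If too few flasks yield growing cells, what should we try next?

Our dose is chosen on a preliminary sign, which can stay favourable when later requirements fail. Staining is our marker count or cup count, so optimising it further could waste another month.

These quiescent cells can stay green and exclude dye yet mostly fail to regrow, for unknown reasons. Staining can even rank lines opposite to recovery, so do not assume that waiting will suffice.

1. Pilot regrowth for each line, dose and schedule, with antimony-only controls.
2. Inspect weekly, and record the fraction regrown by three weeks.
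3. Size the repeat from that fraction. At a provisional 25%, six recoveries need 35 flasks for 90% confidence.
4. Passage positives, and keep negatives for at least five weeks.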